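A 55-kilodalton antibody fragment, purified from cattle plasma, can leave a sizing column as one handsome peak. Inside that peak may be bovine antibody light chains, in a form weighing about 50 kilodaltons. The column cannot tell them apart, so the product looks purer than it is.

Even unequal masses offer no guarantee. The enzyme SOD1, enlarged with a green fluorescent tag, runs close to a mouse cell's own SOD1 on activity gels, where shape and charge also count. The tagged enzyme gets credit for both. Molecules that finish in the same place need not be the same thing.

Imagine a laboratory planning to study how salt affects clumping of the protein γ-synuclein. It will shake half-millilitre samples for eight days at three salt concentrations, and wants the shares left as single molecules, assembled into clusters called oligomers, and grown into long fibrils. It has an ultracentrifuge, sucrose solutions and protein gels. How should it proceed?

Spinning everything through layers of sucrose is tempting, but again lets a finishing place stand for an identity. The deepest layer corresponds to the handsome peak, fibrils to the intended product, and dense oligomers to the stowaway. Salt that encouraged those oligomers could be reported as encouraging fibrils.

Fortunately, although dense synuclein oligomers can accompany fibrils into 50% sucrose, they stay in the liquid when spun in ordinary buffer at 100,000g for 30 minutes. The laboratory should start with that spin and measure the protein removed, which gives the fibril share. The remaining liquid then goes onto a 10–50% sucrose gradient for four hours at 113,000g. Fresh, unaggregated protein in another tube shows where single molecules stop, and everything deeper is tallied as oligomer.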